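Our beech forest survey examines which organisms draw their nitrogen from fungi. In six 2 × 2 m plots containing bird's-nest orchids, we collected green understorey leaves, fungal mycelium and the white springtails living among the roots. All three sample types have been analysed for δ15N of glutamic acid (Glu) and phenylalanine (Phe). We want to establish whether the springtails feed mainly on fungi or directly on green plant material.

We will use the standard trophic position calculation. The Glu–Phe difference misleads when the recipient of fungal nitrogen is a plant, whose Phe becomes enriched, probably during phenylpropanoid synthesis. Springtails are animals and lack that pathway. Their Phe should stay close to that of their food, while Glu rises about 7–8‰ per step.

1. We will calculate TP = (Glu − Phe + 8.4)/7.6 + 1 for every sample, propagating analytical uncertainty.
2. We will check the baseline by confirming that leaves fall near 1 and mycelium at roughly 2–3.
3. We will compare the springtails with both foods within each plot, then summarise using plots as replicates.

A springtail value near 2 will indicate feeding on plant material. A value about one step above the local mycelium, around 3 or higher, will be consistent with feeding on fungi, and intermediate values will suggest a mixed diet. Because animal prey would also raise TP, we will inspect gut contents before attributing high values to fungi alone.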